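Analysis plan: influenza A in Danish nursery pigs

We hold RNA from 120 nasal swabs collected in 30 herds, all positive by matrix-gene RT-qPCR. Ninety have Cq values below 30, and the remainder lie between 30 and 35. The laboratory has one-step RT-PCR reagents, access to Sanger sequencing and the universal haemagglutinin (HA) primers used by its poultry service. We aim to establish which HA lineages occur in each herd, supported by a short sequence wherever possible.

We will amplify HA with a pool containing one primer pair per circulating swine lineage. Universal pairs validated mainly on avian viruses can fail on most European swine swabs, including strong positives. Poor primer fit is the likely reason, and another highly degenerate universal pair would still have to compromise across divergent lineages.

1. We will build separate alignments of recent regional sequences for avian-like H1, human-like H1, pandemic H1 and H3.
2. For each, we will design a pair spanning about 180–230 bases across the cleavage site, with few degenerate positions and closely matched 3′ ends. Any primer that fits its lineage poorly will be moved.
3. The pairs will be combined in a one-step RT-PCR at 0.2 µM per primer.
4. Reactions will run at 48°C for 30 minutes and 94°C for 2 minutes, followed by 45 cycles of 94°C for 30 seconds, 55°C for 30 seconds and 68°C for 40 seconds. They will finish at 68°C for 2 minutes. Enzyme-specific steps will follow the kit.
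5. Products will be gel-purified, sequenced and compared with lineage references.

We will budget for success in roughly nine in ten swabs below Cq 30 and one in six of the rest: 90 × 0.9 + 30 × 1/6 gives about 86 sequences. These rates rest on little evidence, so we will revise them after a pilot covering every lineage. If a strong sample fails for HA but amplifies another segment, we will inspect primer fit before repeating it.

Where a label is sufficient, we will run lineage-specific multiplex RT-qPCR first, since it copes better with weak and mixed samples. Strong samples that it misses will be sequenced and used to update the assay. A subset will be tested both ways, with agreement expected. Fine clade assignment needs longer sequences and is outside this plan.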